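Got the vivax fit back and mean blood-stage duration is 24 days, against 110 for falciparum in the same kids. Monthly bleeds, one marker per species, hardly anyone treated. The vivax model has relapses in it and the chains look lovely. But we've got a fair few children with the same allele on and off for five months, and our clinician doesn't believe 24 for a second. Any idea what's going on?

Your clinician may well be right. With one marker, a long infection looks like several short ones joined by same-allele relapses, and relapse models tend to favour splitting it. That shortens both duration and time to relapse, even when chains mix beautifully. Falciparum's 110 covers the whole infection, so these fits alone don't show that vivax clears faster.

Those five-month runs could still be real relapses, but monthly bleeds can barely separate that from persistence below the detection limit. If your model assumes perfect detection, every missed clone shortens the estimate, so add a per-clone detection probability. Reinfection with a common allele could also explain some runs, so check whether they involve your commonest alleles.

First, simulate your design with true durations of 60, 100 and 150 days, patchy detection and fewer relapses, and refit with unchanged priors. Any duration that comes back near 24 remains plausible. Then simulate monthly bleeds from the posterior and see whether you get as many five-month runs as you observed. Too few means the model is missing persistence or same-allele relapses, but a match doesn't confirm 24. Refit the real data with wider relapse priors, and without relapses. A similarly short estimate without them, plus mostly isolated positives, would support brief infections.

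Retyping those children's gap samples in triplicate, with two or three extra markers on the positives, will expose missed clones and chance matches. Unless your simulations recover long durations, report 24 days as a probable lower bound, alongside total blood-stage time per inoculation. Say that the true mean may lie well above the credible interval and that relapse frequency is probably overstated.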